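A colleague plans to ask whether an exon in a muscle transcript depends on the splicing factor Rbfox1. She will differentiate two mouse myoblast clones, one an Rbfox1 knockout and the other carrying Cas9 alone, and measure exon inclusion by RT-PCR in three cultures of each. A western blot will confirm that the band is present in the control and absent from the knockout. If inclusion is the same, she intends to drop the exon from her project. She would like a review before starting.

The plan is good for finding an effect, but dropping the exon requires a third sample: the myoblasts from which the clones came.

A visible band does not show that a control has the normal amount of protein. In the herpesvirus-carrying B-cell line BCBL-1, induced Cas9-only clones make far less of the viral regulator ORF57 than parental cells, yet still support viral replication. Her myoblast clone may have no such shortfall, but finding out costs only a few wells.

Equal inclusion could mean that the exon is independent of Rbfox1. It might also mean that the control has too little protein to affect it, or that other factors cover for the loss in the knockout. That last explanation is the favoured one for the viral K8 transcript in BCBL-1, although her exon needs its own test.

I recommend these steps:

1. Differentiate parental, control and knockout cells together.
2. Blot Rbfox1 beside a dilution series of parental lysate, with a differentiation marker to show that the cultures are comparable.
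3. Measure the exon in all three as percent spliced-in, 100 × inclusion/(inclusion + exclusion), since the amount of either product also follows transcript abundance.
4. Include several established Rbfox1 targets. A response in one does not guarantee the others.
5. If the control is low and only parental cells differ from the knockout, try restoring Rbfox1 in the knockout at graded doses up to the parental level. Should inclusion follow dose, use a control near that level, or the parental cells themselves.
6. If the exon is unresponsive despite a normal control, or all three splice alike, try acute depletion in parental cells. This allows little time for compensation, which the blot cannot detect.

Steps 5 and 6 are worthwhile only for a null result that decides the project. She should drop the exon only if the control matches parental expression, known targets respond and acute depletion also leaves inclusion unchanged.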